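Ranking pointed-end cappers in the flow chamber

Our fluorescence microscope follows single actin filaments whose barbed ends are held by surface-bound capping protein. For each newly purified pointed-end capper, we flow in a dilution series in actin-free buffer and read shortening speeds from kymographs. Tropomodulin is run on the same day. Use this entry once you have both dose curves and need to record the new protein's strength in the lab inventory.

A ranking taken from these movies could list a potent growth blocker as weak. Some cappers stop subunits joining at around a hundredth of the concentration needed to stop them leaving, and resolving single filaments does not remove that difference.

1. Flow in 2 µM monomeric actin with the capper and measure pointed-end growth, because shortening cannot report on addition.
2. Titrate from low nanomolar to micromolar until you bracket the midpoint. Doses borrowed from the shortening series may all saturate.
3. Repeat with tropomodulin, since the order of the two proteins can reverse.
4. Divide speeds by their capper-free controls and fit each assay to r = 1 − A·c/(K + c). Here r is relative speed, c is concentration, A is maximal fractional inhibition, and K is the midpoint. This separates potency from completeness of inhibition.
5. Enter growth K as an apparent dissociation constant and shortening K as a half-maximal inhibitory concentration, so nobody confuses them.

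The gap is known from only one protein family in vitro, so measure both values every time. True affinity requires a direct binding assay.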